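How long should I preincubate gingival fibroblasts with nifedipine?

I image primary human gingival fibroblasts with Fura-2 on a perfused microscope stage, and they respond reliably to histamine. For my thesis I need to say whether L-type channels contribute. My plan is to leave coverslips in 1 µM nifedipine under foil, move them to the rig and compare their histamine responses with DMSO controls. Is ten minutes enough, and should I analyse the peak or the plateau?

Ten minutes is reasonable, but spend it on the microscope with the camera running. Even at 1 µM, nifedipine can raise Ca²⁺ in lung fibroblasts and some other non-excitable cells. Under foil you would miss that. An elevated baseline or partly emptied stores could then imitate block, while a continuing rise could conceal it. The evidence is limited and the mechanism unsettled, so find out what your cells do.

1. Look for functional channels before using any blocker. Perfuse about 50 mM KCl, substituted for equimolar NaCl, since milder depolarisation may miss them. Follow with histamine. If the cells ignore KCl but respond to histamine, L-type involvement is unlikely and nifedipine will tell you little.

2. On fresh coverslips, record two minutes without drug and continue through five to ten minutes of 1 µM nifedipine. Ultraviolet light degrades it, so shield the reservoir and take brief ratio pairs every 5–10 seconds. Treat DMSO controls identically.

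3. Work out ΔR = R − R₀ for every cell, where R is the background-corrected 340/380 ratio and R₀ is its mean before the drug. Judge this against DMSO and baseline noise. In a real rise, the 340 nm signal goes up while the 380 nm signal goes down.

4. If Ca²⁺ rises, even briefly, nifedipine cannot answer your question. Subtracting a drug-only trace will not reverse changes to stores or signalling. Rely on depolarisation and an unrelated blocker such as diltiazem, also checked alone. Nickel is too unselective to settle it.

5. If nothing moves, add histamine with nifedipine still flowing. Compare both peak and plateau with same-day DMSO runs, counting coverslips as replicates.

You can report an L-type contribution when KCl evokes entry and a blocker with no signal of its own reduces both that entry and the histamine response. Failing that, explore store-operated and TRP channels by removing Ca²⁺ and adding it back.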